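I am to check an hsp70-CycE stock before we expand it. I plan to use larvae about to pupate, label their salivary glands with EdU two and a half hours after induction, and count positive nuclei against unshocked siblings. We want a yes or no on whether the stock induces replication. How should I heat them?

The obvious choice is a full-strength shock, and a hard push can give less than a moderate one when it disrupts the process being driven. Here, 37 °C delays and scatters S phase entry compared with 35 °C, probably because transcription recovers unevenly. That would matter if I needed nuclei at the same stage.

But I am only counting labelled nuclei, and labelling after 37 °C becomes complete at two to three hours. Entry may well be ragged, yet early and late starters both count as positive. I will give the customary 30 minutes at 37 °C, allow recovery at room temperature, and label as planned. Widespread labelling against mostly blank siblings means yes.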